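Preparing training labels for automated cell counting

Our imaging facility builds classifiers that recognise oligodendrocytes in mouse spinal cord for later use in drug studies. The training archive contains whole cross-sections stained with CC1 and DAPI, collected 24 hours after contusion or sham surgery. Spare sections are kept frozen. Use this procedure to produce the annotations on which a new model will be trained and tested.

1. Do not convert all CC1-positive cells into oligodendrocyte labels. Grey matter neurons near the lesion can become CC1-positive by this time, and a model would learn that error while scoring well against equally mistaken test labels.
2. Annotate sham tissue and injured white matter normally, because CC1 remains usable there.
3. For injured grey matter, stain spare sections with CC1, SOX10, NeuN and DAPI, and annotate those images. Assign the oligodendrocyte label only where CC1 surrounds a SOX10-positive nucleus, since this independently establishes lineage.
4. Give cells with both CC1 and NeuN a neuronal label. Mark CC1-positive cells lacking both identity markers as unresolved, because injured neurons can lose NeuN. Large bodies with pale nuclei suggest neurons.
5. Record the neuronal share of CC1-positive cells by animal and distance from the epicenter. Evidence is sparse, so no standard correction exists.
6. Test the model separately on independently labelled injured grey matter, since accuracy on shams cannot expose this error. If it fails, restrict its use in injured cords to white matter.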